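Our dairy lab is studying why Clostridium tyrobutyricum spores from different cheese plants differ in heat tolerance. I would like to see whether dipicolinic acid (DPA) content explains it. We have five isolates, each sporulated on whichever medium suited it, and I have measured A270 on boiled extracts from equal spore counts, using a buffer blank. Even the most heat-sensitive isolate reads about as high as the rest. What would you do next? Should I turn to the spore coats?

Stay with DPA for now. Different isolates and media may contribute different amounts of UV-absorbing material, potentially enough to disguise spores with almost none. Whether yours do needs checking.

For every spore crop, compare an aliquot boiled for an hour with an equal one left at 37°C. Spin both down and subtract the unboiled supernatant's A270 from the boiled one's, keeping both numbers. Verify the difference by adding terbium to each supernatant and measuring 545 nm emission under 270 nm excitation, with standards in identical buffer. Prefer the fluorescence answer whenever added DPA reads back correctly.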